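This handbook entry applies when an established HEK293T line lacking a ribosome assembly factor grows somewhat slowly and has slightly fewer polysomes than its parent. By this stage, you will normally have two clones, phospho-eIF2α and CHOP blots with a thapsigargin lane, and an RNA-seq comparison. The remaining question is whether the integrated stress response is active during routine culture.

1. Treat unchanged markers as inconclusive. They can miss chronic, weak signaling, however well thapsigargin works.
2. Introduce a red reporter carrying ATF4's upstream open reading frames to measure its translation. Include GFP on a duplicate promoter to correct for general expression.
3. Record median per-cell red/GFP by flow cytometry, relative to same-day vehicle-treated parental cells. Use four days, because small shifts need replication.
4. Require elevation in both clones, reduced by ISRIB and by restoring the factor. These controls tie the signal to the pathway and the deletion, respectively.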